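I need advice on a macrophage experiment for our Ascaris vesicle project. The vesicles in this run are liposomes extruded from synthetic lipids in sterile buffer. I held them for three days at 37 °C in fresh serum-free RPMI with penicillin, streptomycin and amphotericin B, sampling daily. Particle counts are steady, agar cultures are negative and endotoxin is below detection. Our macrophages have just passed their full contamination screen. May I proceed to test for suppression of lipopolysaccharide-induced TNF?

Yes, proceed as planned. Those checks fall short when vesicles come from live gut worms, which can bring in mycoplasma that survives standard drugs and escapes both plating and endotoxin assays. Such cultures need ciprofloxacin throughout and a dedicated test of each harvest. Your particles were made from synthetic lipids and never met a worm or its medium, so that route does not exist.

Keep your current antibiotics. Apply a range of liposome doses with and without lipopolysaccharide, include matched medium controls, and measure viability alongside TNF.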